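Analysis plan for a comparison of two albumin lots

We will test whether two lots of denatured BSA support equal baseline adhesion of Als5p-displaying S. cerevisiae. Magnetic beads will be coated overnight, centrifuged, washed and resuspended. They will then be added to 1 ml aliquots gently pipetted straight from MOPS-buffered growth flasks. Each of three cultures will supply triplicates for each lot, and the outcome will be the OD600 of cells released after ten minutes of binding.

Analyze the readings as baseline adhesion, and run the protocol as written.

Centrifugation distorts this kind of measurement when the yeast themselves are pelleted before binding. One spin and gentle resuspension raise the initial adhesion and aggregation of Als5p-displaying cells about 1.7-fold. In this design, only the beads enter the centrifuge, and they do so before meeting any yeast. The cells come directly from their buffered medium. Whether pelleting acts by shearing cell surfaces or by pressing cells into lasting clumps, it has no opportunity to do so here.

We will subtract the reagent blank and average the three technical replicates for each combination of culture and albumin lot. The culture will be the unit of replication. Because every culture is tested with both lots, we will calculate the difference between lots within each culture.

The report will give the mean baseline adhesion for each lot, the three paired differences, and their mean with a 95% confidence interval.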